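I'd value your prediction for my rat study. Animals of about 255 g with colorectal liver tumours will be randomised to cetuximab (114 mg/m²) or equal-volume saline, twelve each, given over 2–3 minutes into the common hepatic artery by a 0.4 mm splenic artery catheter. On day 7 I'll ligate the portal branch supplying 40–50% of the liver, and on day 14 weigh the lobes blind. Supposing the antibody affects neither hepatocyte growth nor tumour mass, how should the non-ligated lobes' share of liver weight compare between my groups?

I start with what the lobe-weight method assumes. Portal branch ligation was worked out in healthy animal livers, where weight mostly represents liver tissue and an intact artery sustains the lobes deprived of portal blood. Do these livers still have those properties after carrying tumours and receiving an arterial infusion?

The arterial supply is the one I would examine first. A catheter could cause spasm or thrombosis, and a blocked artery followed by portal ligation could turn orderly atrophy into necrosis. But entry through the splenic artery is meant to leave hepatic flow intact, the infusion is brief, and there is a week for recovery. The dose is roughly 4 mg per rat, or about 1–2 mL at usual formulation strengths, which should be tolerated over 2–3 minutes. The controls also receive the same catheter and volume. To separate the groups, lasting injury would have to be substantially more common with cetuximab, and I see no good reason to expect that.

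Then I consider the tumours, which add weight that isn't regenerating liver. A large burden could shift the share appreciably, depending on which lobes carry it. However, you are supposing that tumour mass is unaffected, and randomisation should balance its location. It would therefore add scatter or move both means together. The remaining liver tissue should still respond normally to redirected portal flow.

I predict essentially the same share in the cetuximab and saline groups. In both, the non-ligated lobes should grow from their initial 50–60% to roughly 75–85% of liver weight by day 14, as the ligated lobes shrink, with the exact figure depending on tumour burden. Any gap between the group means should be small and attributable to ordinary variation among animals.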